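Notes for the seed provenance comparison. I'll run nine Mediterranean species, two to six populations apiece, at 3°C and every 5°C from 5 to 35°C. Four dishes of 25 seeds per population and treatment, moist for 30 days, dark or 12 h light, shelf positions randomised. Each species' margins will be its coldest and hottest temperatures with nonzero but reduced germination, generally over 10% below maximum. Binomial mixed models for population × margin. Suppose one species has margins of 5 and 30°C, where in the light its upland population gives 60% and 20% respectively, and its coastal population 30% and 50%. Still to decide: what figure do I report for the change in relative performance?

At 5°C the upland population leads by 30 percentage points, and at 30°C it trails by 30, a swing of 60 points. A binomial model with a logit link expresses this through odds. The upland-to-coastal odds ratio is (60/40)/(30/70), or 3.5, at the cold margin and (20/80)/(50/50), or 0.25, at the hot margin. The interaction is the ratio of these two values.

The choice of margins could matter, since temperatures where nearly everything or almost nothing germinates compress differences, and choosing temperatures for their population contrast would exaggerate them. Here, however, the rule is applied at species level, both populations are compared at the same temperatures, and selection does not depend on which one wins. All four values lie between 20% and 60%, well clear of floor and ceiling. Removing the reversal would require erasing a 30-point gap, which no change of scale can do. Other temperatures might give a different magnitude, so the figure should be tied to 5 and 30°C, but that does not undermine it.

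The figure to report is a population × margin ratio of odds ratios of 14, or 2.64 on the log-odds scale, for upland versus coastal seed at 5°C relative to 30°C in the light. The final estimate and confidence interval should come from the fitted mixed model. Alongside it, give the four percentages and the 60-point swing, which show that upland seed does better in the cold and coastal seed in the heat.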